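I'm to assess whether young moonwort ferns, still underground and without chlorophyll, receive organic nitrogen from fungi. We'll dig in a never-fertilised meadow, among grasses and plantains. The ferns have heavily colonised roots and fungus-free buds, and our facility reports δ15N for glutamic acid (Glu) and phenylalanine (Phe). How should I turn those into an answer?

Fertiliser would confuse the isotopes, but this meadow has had none. What bothers me is that the customary index corrects one quantity with another from the same tissue. Whatever disturbs the second gets blamed on the first. In yeast lacking enough nuclear Pif1, a control plasmid can give few colonies, probably owing to its telomere repeats, making DNA repair look better than it is.

Phe could be my unreliable control. Where measured in fungus-fed flowering plants, it runs 11–20‰ above the fungus while Glu scarcely moves, so Glu minus Phe looks autotrophic. In ferns I can only suspect this.

To check, I'll take buds and several autotrophs from replicate 2 × 2 m plots, with colonised roots as a rough fungal proxy. Treating each amino acid separately, I'll look for clear enrichment of both over the autotrophs, and a greater rise in Phe than Glu over the roots.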